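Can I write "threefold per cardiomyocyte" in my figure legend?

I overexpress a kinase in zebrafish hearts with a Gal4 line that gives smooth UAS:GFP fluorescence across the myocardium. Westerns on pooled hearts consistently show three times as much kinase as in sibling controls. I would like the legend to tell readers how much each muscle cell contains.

Only after staining for the kinase itself. Smooth GFP shows where Gal4 works, but another protein may accumulate in just a few of those cells, and blots average over that. Stain matched transgenic and control hearts, counting cardiomyocytes with an independent nuclear marker. If they all brighten together, your wording is reasonable. Otherwise, measure the fraction f above a threshold set from controls. Assuming similar cells and unchanged negatives, responders average 1 + (3 − 1)/f times baseline, or ninefold if a quarter respond. Without staining, write "threefold in whole-heart lysate".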